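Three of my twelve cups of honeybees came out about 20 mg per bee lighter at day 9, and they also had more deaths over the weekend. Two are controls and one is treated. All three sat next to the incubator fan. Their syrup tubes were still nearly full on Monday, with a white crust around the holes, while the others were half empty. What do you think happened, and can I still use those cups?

Most likely the fan dried the syrup at the feeder holes, the sugar crystallised and plugged them, and those bees went hungry and thirsty. Full tubes with a white crust point strongly to that, and an emptier crop and gut can easily account for 20 mg. The draught may also have dehydrated the bees directly. A hot spot is less likely, and with both groups affected, I wouldn't blame the treatment.

To check, invert a crusted tube and touch the holes with tissue. If it stays dry until you clear them with a pin, you have your answer. Then leave a temperature and humidity logger by the fan overnight, with another among the good cups. You want about 33 °C and 60 to 70% humidity in both places.

I would drop all three cups from the main analysis. A weekend of starvation affects physiology and gene expression, the survivors are a selected group, and the treated cup missed part of its dose if that was in the syrup. Refeeding may restore their weight but won't make them comparable. Apply the same blocked feeder rule to all twelve cups, report it, and show the results with and without them. Earlier measurements are still usable, and survival data can be censored at the last check before the weekend.

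If you started with six cups per group, you still have four controls and five treated, which may be enough for a large effect. If you need more, run a second batch containing both groups and include batch in the analysis.

For now, replace the feeders, shield the cups from direct airflow and add a tray of water. Use 50% sucrose, since stronger syrup crusts more readily, with two feeders per cup and holes of about 1 to 2 mm. Rotate cup positions and weigh the feeders daily, including weekends, so that a blockage shows up early. A feeder in an empty cup lets you correct for evaporation.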